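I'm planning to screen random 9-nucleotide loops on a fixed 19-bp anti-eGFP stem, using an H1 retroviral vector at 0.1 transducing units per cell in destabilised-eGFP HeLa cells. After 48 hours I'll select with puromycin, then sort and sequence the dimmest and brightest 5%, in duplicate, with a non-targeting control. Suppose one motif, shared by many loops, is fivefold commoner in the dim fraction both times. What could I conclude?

Dim and bright cells differ in integration site as well as loop sequence, and position can change hairpin expression enough to misplace an individual cell. To create a false motif, however, favourable sites would have to accompany that motif across many independent integrations, twice. A nine-nucleotide loop has no plausible way to direct integration, so this error should cancel, weakening real enrichment if anything. Copy number behaves similarly, and only about 5% of transduced cells should carry multiple vectors.

The comparison itself cancels less neatly, because the bright fraction collects failed hairpins, including loops whose T runs terminate H1 transcription. This makes every functional loop look somewhat enriched among dim cells. However, such failures would have to fill about 80% of the bright fraction to give an ordinary motif a fivefold advantage. Only about 2% of random loops contain TTTT, and the effect would lift nearly all other motifs together.

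The reasonable conclusion is that the motif favours stronger eGFP knockdown on this stem, under H1 expression in HeLa cells. Fivefold enrichment does not mean fivefold greater silencing, nor does it distinguish better processing from better export or stability. Recloning a few loops alongside motif mutants would measure the gain, and other stems would test its generality.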